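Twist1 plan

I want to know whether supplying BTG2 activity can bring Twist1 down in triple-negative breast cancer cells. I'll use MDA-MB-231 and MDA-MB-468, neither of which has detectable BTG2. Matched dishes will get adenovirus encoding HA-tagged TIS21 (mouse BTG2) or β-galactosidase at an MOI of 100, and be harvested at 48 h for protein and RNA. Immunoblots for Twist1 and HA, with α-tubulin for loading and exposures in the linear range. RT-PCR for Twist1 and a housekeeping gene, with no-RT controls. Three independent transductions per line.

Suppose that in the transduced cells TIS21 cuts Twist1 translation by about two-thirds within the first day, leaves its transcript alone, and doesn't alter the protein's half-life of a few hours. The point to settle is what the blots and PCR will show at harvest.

Let's start with the balance: Twist1 protein settles at its synthesis rate divided by its decay constant. We cut synthesis to a third and leave decay alone, so the level heads towards a third. With a half-life of roughly four hours, the second day alone gives us six half-lives, leaving almost none of the original excess.

Could untransduced cells hide the drop? If 80% are transduced, we get 0.2 + 0.8/3, or about 47% of control. We would need quite poor delivery to lose the effect, which is unlikely at an MOI of 100, although the lines may differ.

We might also worry that adenovirus makes far more TIS21 than a cell normally would. It may well, but we are asking whether supplying the activity can lower Twist1. High expression only limits claims about physiological BTG2 levels, and the β-galactosidase virus accounts for the vector load.

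At 48 hours, we should see HA-TIS21 only in the TIS21 dishes, with Twist1 at roughly a third to a half of control in both lines after normalising to α-tubulin. Twist1 and housekeeping RT-PCR signals should be unchanged, and no-RT lanes empty. That shows TIS21 lowering Twist1 post-transcriptionally, although these readouts alone would not distinguish slower translation from faster degradation.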